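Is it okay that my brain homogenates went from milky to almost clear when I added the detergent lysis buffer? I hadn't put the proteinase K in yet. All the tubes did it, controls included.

Yes, that's what should happen. Brain homogenate is milky mostly because myelin and other membrane fragments scatter light, and detergent dissolves them into particles too small to do so. It doesn't mean the protein has been lost or degraded, and you'd expect it in the controls too.

Mix well and go ahead with the proteinase K as planned. A little remaining haze is fine. If a tube turns stringy, that's released DNA, and a short Benzonase treatment with 1 to 2 mM free magnesium before the digest will make it easier to pipette.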